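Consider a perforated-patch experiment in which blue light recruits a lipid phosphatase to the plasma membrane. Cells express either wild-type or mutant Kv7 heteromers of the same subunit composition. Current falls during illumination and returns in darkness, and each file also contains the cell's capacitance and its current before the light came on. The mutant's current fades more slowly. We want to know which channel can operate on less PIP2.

Take a simplified one-site model with PIP2 level P and K = koff/kon. After abrupt, complete depletion, occupancy decays at rate koff. If a mutation slows unbinding but slows binding even more, decay lengthens while K rises. A weaker binder then looks stronger, and depleting through a receptor could repeat the error.

Resting current escapes this ambiguity because it has had time to equilibrate. At saturating voltage, its density is J = AP/(P + K), where A collects channel density, unitary current and maximal opening. Coexpressing PIP5K raises P by a factor a, giving

F = J(with PIP5K)/J(without) = a(P + K)/(aP + K).

A cancels, provided the kinase leaves it unchanged, and F climbs from 1 toward a as K grows.

Therefore, measure mean densities at +40 mV in matched transfections and compare F. With normal surface expression, depressed basal current, larger F and complete rescue imply lower apparent affinity. Keep decay and recovery as separate descriptors, since recovery also involves lipid resynthesis and cannot supply kon.

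Slowed exchange remains a hypothesis, and real gating also influences F. Check important rankings against diC8-PIP2 concentration-response curves in excised patches.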